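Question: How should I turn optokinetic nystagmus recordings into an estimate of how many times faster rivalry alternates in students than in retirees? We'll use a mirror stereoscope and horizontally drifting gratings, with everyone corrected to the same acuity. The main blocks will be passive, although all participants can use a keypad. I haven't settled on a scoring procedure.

Best answer: Blurrier vision in the older group is the obvious concern, but your acuity matching covers that. Think instead about dividing one inferred count by another. A ratio needs a true zero, and any detector that sometimes fires at nothing lacks one. Those additions weigh most on small counts, while overlooked events drain large ones. If retirees alternate slowly, your denominator swells as your numerator falls, and a fourfold difference could pass for less than threefold.

Expect eye-based scoring to overstate slow rates and understate fast ones, even when it correlates near 0.9 with reports. The evidence is limited, and steady false alarms plus proportional misses are only the probable cause. Don't presume that brief percepts are what goes missing.

Whichever detector you choose, add keypad blocks and physically reversing replay, covering slow and fast observers at both ages. Count reference switches only between different exclusive percepts, midway through any mixed period. Regress detected rate on reference rate to get slope h and intercept f, and compare these, blinks and tracking loss across ages. Convert each measured rate M to (M − f)/h, with separate coefficients if errors differ. Bootstrap observers through both stages and publish raw and corrected ratios, noting that passive viewing may change the coefficients.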